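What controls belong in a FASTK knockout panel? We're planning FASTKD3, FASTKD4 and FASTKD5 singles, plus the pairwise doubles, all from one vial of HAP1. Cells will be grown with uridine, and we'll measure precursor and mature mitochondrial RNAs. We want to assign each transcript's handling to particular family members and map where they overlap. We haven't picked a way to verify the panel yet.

Best answer: Your map will treat the list of genes you cut as the list of proteins each line lacks. Those lists can diverge in any family. A member may be off in the founder, so that every descendant carries an unrecorded loss, or its abundance may depend on a relative that you remove. Effects then get assigned to the wrong number of genes.

Both can occur here. FASTKD2 is undetectable in some wild-type HAP1, which would leave your singles missing two members and your doubles three. Any overlap with it would be invisible. The evidence is mixed across laboratories, and its effect on other knockouts is untested. Separately, deleting either FASTKD3 or FASTKD5 can reduce the other protein, so a shared phenotype might be partly indirect.

Verify in two rounds. Before editing, expand that vial and measure all six members by RT-PCR and immunoblot against expressing controls, such as 143B for FASTKD2. Use total lysate and enriched mitochondria, with a mitochondrial loading control. If FASTKD2 is absent, state that the map covers only the expressed members, or build the panel in a line with all six.

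After editing, blot every line for the family plus the processing factors MRPP1 and ELAC2, recording gains as well as losses. Before assigning a transcript to a gene, check that adding that gene back restores these protein levels along with the RNA.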